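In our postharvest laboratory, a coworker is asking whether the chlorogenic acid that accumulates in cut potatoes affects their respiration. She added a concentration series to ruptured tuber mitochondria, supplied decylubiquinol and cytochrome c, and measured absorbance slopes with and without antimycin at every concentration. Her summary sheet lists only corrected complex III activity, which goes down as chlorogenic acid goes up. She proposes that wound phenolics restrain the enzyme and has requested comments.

Each number on that sheet comes from two reactions. In one, cytochrome c receives electrons from complex III and from any side routes. In the other, antimycin blocks the enzyme and the side routes remain. Their difference measures the enzyme only if those routes run equally fast in both. A redox-active phenolic can upset this by competing for the same substrates, so corrected activity may sink simply because the blocked reaction accelerates. Having chlorogenic acid in both cuvettes does not guarantee protection.

The priority is to restore the missing columns. For every tuber preparation and concentration, she should enter the initial uninhibited rate T and the antimycin rate B beside S = T − B. She should then calculate changes from that preparation's solvent control, with confidence intervals across preparations. Since ΔS = ΔT − ΔB, the source of the decline becomes visible. Her main graph should carry all three rates against concentration in common absolute units.

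If T descends while B is constant, her proposal gains support. If B ascends while T is constant, she should suspect assay interference. If T descends and B ascends, both effects may be present. She can describe T as constant only if the interval for its change excludes a meaningful drop.

An ascending B calls for three mixtures without mitochondria: chlorogenic acid with cytochrome c, with the quinol, and with both. Even if none reacts, a bypass involving tuber material remains possible. She also needs an independent measurement, such as oxygen uptake through the cytochrome pathway, because side chemistry could conceal a real effect on catalysis.

Where B accounts for the loss, her report should attribute the lower sensitive rate to a higher insensitive rate, note that this suggests nonspecific electron transfer, and leave inhibition unestablished. With constant B and clean enzyme-free controls, her present correction can stand.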